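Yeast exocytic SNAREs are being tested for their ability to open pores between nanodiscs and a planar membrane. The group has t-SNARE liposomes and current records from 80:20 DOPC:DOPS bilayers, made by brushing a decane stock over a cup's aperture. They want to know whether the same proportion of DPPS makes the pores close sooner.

Pore currents reflect the membrane's lipids, and painting reliably supplies only dissolved ones. Decane therefore underdelivers DPPS, while soluble DOPS lacks its tight packing. Yet hydrated lipid can form bilayers with decane's help, so water can be the carrier.

It follows that you should mix 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes, then vacuum-dry it over the aperture for an hour. Rehydrate from inside the cup, press buffer through the resulting plug, fill outside, and brush with pure decane. Treat controls identically, checking that the yeast proteins tolerate drying.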